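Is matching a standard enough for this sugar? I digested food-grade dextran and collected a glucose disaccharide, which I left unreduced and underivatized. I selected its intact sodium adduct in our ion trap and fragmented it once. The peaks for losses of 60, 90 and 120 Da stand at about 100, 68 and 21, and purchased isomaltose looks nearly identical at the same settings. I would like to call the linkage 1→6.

Yes, call it 1→6. A direct match to such a standard can fail when the ion has just been produced by stripping the 3-arm from a 3,6-branched residue. The three losses then move from around 5:3.5:1 to around 4:6:1, which can be mistaken for evidence of 1→3. Your precursor is an intact disaccharide, so no branch was cleaved to make it. The usual reference applies, and your values scale to about 5:3.4:1, in good agreement. There is no cleavage order to reverse and nothing to adjust.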